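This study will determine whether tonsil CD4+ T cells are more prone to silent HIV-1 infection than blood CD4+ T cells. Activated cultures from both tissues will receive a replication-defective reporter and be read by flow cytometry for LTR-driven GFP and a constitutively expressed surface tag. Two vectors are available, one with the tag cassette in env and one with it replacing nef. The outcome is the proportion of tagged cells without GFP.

The primary analysis will use the vector whose cassette replaces nef, downstream of the second tat and rev coding exons. The env position falls between the coding exons, where an added cassette can reduce Tat and Rev enough to make most infected cells appear silent, obscuring any tissue difference.

Each culture will receive a range of doses and be followed for at least seven days. We will define total infection as tagged cells divided by live cells, and the latent fraction as 1 − (double-positive cells / tagged cells). Because latency declines with increasing infection, a less susceptible tissue could seem more latency-prone at a fixed dose. Tissues and vectors will therefore be compared only across shared ranges of total infection. We will use Deming regression because both variables carry error, estimating their error variance ratio from replicate wells.

Support for the placement effect is limited and inconsistent across laboratories, and it may not extend to tonsil cells. We will check both vectors' tat/rev RNA against their parent and test whether added Tat restores GFP in each tissue. Absence of Nef will be reported as a limitation.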